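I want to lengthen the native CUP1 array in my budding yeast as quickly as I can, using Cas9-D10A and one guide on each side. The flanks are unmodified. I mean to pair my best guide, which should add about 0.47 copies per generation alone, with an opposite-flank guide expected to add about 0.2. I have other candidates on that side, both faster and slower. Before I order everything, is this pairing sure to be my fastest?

I need to run that pair beside my two strongest guides, in the finished strain. My choice is a good start, since at native CUP1 two strong guides can be less than additive, and a moderate partner can give two to three times their rate. It isn't guaranteed, because swapping partners also changes sequence and nick position, so any advantage belongs to that particular pair. I'll add one nearly inactive partner, each guide alone and a non-targeting control, induce triplicates for three days, and run qPCR. I'll keep whichever pair adds the most copies per generation.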